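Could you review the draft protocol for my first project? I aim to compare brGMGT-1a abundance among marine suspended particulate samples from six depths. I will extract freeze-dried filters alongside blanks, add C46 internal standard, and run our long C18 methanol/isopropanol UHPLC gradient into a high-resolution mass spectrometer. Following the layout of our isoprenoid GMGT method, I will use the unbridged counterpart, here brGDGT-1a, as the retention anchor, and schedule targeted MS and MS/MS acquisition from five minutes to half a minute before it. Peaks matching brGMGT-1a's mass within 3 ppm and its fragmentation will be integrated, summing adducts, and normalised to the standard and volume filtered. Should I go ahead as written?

The comparison requires that brGMGT-1a be recorded, identified and measured consistently at every depth. Blanks address contamination, while accurate mass and fragmentation distinguish it from brGDGT-1a, which is two hydrogens heavier and whose isotope peaks therefore lie above the target mass. Matrix composition will vary with depth, but summing adducts and normalising to C46 are reasonable provisions for a relative comparison. An unknown response factor mainly limits absolute concentrations.

The acquisition window is less secure. It assumes that bridging shifts a branched tetraether in the same direction as an isoprenoid one, and by a similar amount. Yet the two pairs differ in chain length, methylation and potentially bridge position. Retention on C18 depends on molecular shape and contact with the stationary phase, so a cross-link need not affect both skeletons alike. Branched GMGTs also occur as isomers that may elute separately. Early elution is plausible, but nothing stated establishes it on this gradient.

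If the target elutes with or after brGDGT-1a, acquisition will already have stopped. Because both MS and MS/MS are scheduled, there would be no data to reprocess. The anchor, standard and blanks could all look satisfactory while the target appeared absent, or while only one isomer was counted. Tight identification criteria cannot recover an unrecorded peak, and finding the true retention time costs only an injection or two.

The protocol should therefore not run as written, because the borrowed window risks false absences. First, a pooled extract should be run with full-scan MS and targeted MS/MS across the whole gradient, substituting a sediment or peat extract known to contain brGMGT-1a if the pool gives no clear peak. The six depths can then be analysed with the window set around the observed retention times.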